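Dear student,

Seeing a mutant kinase lie almost inactive, a hurried reader would declare the altered residue essential. Yet a mutant that fails when joined to the purification tag GST can work when joined to another, MBP, while wild type works with either. Possibly one tag aggravates a flaw, or the other props it up.

The A2A adenosine receptor sets a related trap. With a bulky tag inside the cell, it holds an antagonist normally but responds poorly to low doses of activator, probably because its G protein is obstructed. In each case the reassuring control never tests what the attachment changes.

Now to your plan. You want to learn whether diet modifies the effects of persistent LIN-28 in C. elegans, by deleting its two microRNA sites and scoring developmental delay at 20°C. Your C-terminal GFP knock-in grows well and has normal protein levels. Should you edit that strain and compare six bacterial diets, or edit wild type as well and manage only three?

With six diets, every comparison would depend on a fusion certified only under undemanding conditions. Good growth is your equivalent of the active wild-type kinase. As it happens, tagged LIN-28 resembles the receptor in having lost potency, and the deletion leaves it below the level of activity that delays development. A diet could shift that activity without visible effect, and you would call it irrelevant.

Choose three diets. The tag can silence an overexpression phenotype even though the parent and its western blot look fine. Make matching deletions by separate injections, and put both mutants and both parents on each food. Use fluorescence to learn whether diet changes expression, and graded scores from the untagged worms to learn whether it changes the delay.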